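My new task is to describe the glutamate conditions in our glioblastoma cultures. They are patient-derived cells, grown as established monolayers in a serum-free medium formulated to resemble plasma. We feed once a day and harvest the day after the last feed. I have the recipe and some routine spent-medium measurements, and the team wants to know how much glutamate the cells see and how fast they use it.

A spent-medium value is whatever remains after cells have drawn on a fixed supply. Here that supply is only about 100 µM, and these cells can take it up avidly through SLC1A2, as astrocytes do. Once it is gone, the reading stops changing while the clock keeps running. Joining the fresh and next-day values with a straight line would therefore exaggerate exposure and understate uptake.

Until I have better data, I'll sketch 100 µM at feeding, an interpolated 30 to 60 µM at one hour, and the assay floor from three hours onward. That means our harvested cells have probably had little glutamate for 21 hours.

Other groups don't uniformly see this, and density and volume matter, so my sketch needs testing. I'll collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells to correct for drift. The early linear loss in µM per hour, times mL, over mg protein, gives nmol per hour per mg. I'll trust it if several points clear the floor comfortably and the slope survives dropping the last one.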